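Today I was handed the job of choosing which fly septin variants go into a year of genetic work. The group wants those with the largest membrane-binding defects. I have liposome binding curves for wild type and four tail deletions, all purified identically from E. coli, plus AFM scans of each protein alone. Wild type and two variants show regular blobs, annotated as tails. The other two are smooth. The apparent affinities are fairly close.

A height map records whatever sits on a protein, and bound cargo repeats just as regularly as a domain does. These blobs could therefore be bacterial lipid that survived purification. The smooth variants settle nothing, since losing a tail also loses its load.

That matters for my ranking. If wild type starts with occupied sites, it might bind liposomes less well and make real defects look small. This effect is untested, so I need to check it here.

First I will extract all five proteins and a buffer blank with chloroform and methanol, then look for phospholipids and detergent by mass spectrometry. I will assay phosphorus in the washed organic layer, with standards and a recovery spike, to obtain r, the moles of phospholipid divided by moles of complex.

If lipid is present, I will wash all constructs on resin with CHAPS, remove it, and recheck r and assembly before repeating the scans and curves. I will choose variants only once r is similar throughout and low, ideally below the number of binding sites.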